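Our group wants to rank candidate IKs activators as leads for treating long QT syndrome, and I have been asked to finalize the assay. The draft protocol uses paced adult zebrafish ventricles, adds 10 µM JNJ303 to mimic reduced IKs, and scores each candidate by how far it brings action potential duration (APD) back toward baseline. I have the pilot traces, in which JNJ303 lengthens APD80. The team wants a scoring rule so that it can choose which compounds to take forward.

I must first calculate APD80 − APD25 for each pilot heart to see whether JNJ303 lengthens late repolarization at all. Losing IKs should stretch that interval. I expect the delay to sit before 25% repolarization instead, because JNJ303 acts early in these ventricles and its IC50 on zebrafish Kv7.1/KCNE1 is above 100 µM. We could end up ranking compounds by how well they undo an unknown off-target effect.

To do this properly, I need APD25, APD50, APD80 and APD90 from roughly ten beats, at baseline and 10, 20 and 30 minutes. Time-matched controls will tell me how much is drift. I'll also work out APD25/APD80, which ought to drop with IKs block.

IKr block changes the shape in the same way, so I need the other key experiment. I'll give fresh ventricles 10 µM E4031 for 30 minutes, make sure they have settled, and add the blocker on top. With IKr suppressed, losing IKs should cost more. I'll run 100 µM chromanol 293B in parallel, expecting its prolongation to go from around a tenth to around a fifth, with no such increase for JNJ303.

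Then I'll arrange oocyte voltage clamp on zebrafish Kv7.1, both alone and with zebrafish KCNE1, since the native channel may mostly lack it. Our activators go into that test too. A compound that works on the human channel might fail on the fish one, and we would wrongly discard it.

I'll accept a blocker for the assay only if waveform, E4031 response and channel potency agree. Chromanol is the likelier choice. Only then will I score reversal of late prolongation, for candidates confirmed on the channel. Meanwhile, I'll tell the team that the pilot prolongation cannot be assigned to IKs and says nothing about KCNE1.

The evidence behind my expectations is thin, and a slight late effect could escape detection. I'll verify them in our own adults at 1 Hz and 28 °C, and recheck before using embryos, another species or adrenergic stimulation.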